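A fluorescent DNA band, far behind the free dye on a gel, looks like proof that labelled nucleotides have been built into nicks. But impurities from the dye stock can travel to the same place and inflate the signal. Being well separated from one contaminant says little about the others that a band may hold.

**Exercise**

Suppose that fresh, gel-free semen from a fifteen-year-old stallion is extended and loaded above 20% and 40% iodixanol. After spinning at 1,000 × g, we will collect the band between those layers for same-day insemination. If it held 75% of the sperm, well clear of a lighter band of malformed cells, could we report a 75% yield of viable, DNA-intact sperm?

**Solution**

Purity is being inferred from a band's location and its distance from an obvious contaminant. Any separation, however, pools whatever falls within its window, and this window stretches from 1.110 to 1.215 g/ml.

The light, malformed cells are like the free dye, conspicuously removed. Dead and DNA-fragmented sperm are like the impurities, travelling with the product. Reporting 75% would overstate the useful yield, and the mare would receive a dose with nearly the original proportion of fragmented DNA.

Damaged stallion sperm also float on 40% iodixanol, making that layer only a cushion. The density that divides them from intact cells, which has to be known from measurement, is about 1.163 g/ml, or 30%.

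Mix the extended semen 1:1 with 60% stock. Layer 2 ml of 40%, 2 ml of this mixture and 2 ml of 20%, then spin at 1,000 × g for 20 minutes. Discard the surface band and collect the 20%/30% interface, leaving the lowest band behind.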